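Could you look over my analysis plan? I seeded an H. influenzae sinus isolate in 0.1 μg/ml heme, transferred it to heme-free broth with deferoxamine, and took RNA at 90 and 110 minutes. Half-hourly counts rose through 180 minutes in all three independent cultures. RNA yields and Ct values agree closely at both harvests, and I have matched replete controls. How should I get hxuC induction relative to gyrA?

Your counts were still rising 70 minutes after the last harvest. Trouble arises in strains whose counts later fall, even modestly, because their RNA can already be erratic at the peak. Those strains need reseeding, starting near 2 μg/ml heme. Yours keeps growing and gives reproducible transcripts, so keep your seed conditions and use both harvests.

For each culture and time, subtract gyrA Ct from hxuC Ct to get ΔCt. Subtract replete from depleted ΔCt to get ΔΔCt, and report 2^(−ΔΔCt) with its spread across cultures.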